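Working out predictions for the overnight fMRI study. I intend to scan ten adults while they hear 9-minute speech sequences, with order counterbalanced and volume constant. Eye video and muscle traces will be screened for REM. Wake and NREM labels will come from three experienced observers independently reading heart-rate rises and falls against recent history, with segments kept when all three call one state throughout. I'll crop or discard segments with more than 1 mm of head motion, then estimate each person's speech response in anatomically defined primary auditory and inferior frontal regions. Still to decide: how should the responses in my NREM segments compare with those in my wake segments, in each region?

The main thing to size up is how well heart rate separates the states. It typically falls by roughly 5–10 beats per minute from wake to established NREM, with sharp rises at arousals. Breathing produces swings of a few beats, but these average out over minutes. Quiet wakefulness could still pass for sleep, and your observers could share that mistake because they read the same trace. However, requiring unanimity throughout removes many ambiguous stretches, and you screen for REM separately.

Suppose a fifth of your NREM time were really wake. A response that vanishes in sleep would then appear at about 20% of its waking size, while a preserved response would still look preserved. Erasing that regional contrast would require labels approaching chance, which is unlikely with this selection.

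Sleep can also change within a nine-minute sequence, especially in a noisy scanner. An unnoticed 15-second arousal occupies only about 3% of it, and longer awakenings usually show in heart rate or movement. This should mainly cost you usable segments.

I would predict a clear primary auditory response in NREM, similar to wake or modestly smaller, because sound still drives the early auditory pathway during sleep. The inferior frontal response should be much weaker than in wake, and possibly undetectable, because higher-level language processing is largely lost. Test this as a region-by-state interaction. Your labels should support that comparison, though they cannot resolve NREM stages or establish that a small frontal remnant arose during sleep.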